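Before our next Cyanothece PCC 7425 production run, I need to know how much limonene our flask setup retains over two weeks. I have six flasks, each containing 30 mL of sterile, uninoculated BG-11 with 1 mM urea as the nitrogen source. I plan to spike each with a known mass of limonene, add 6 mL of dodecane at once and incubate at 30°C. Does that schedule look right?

Yes, add the dodecane at once. Postponing an overlay helps when the solvent inhibits living cells, as it does in dilute urea cultures of your strain, where lost growth means lost production. Your flasks contain no cells, and all their limonene is present from the outset, so waiting would only let it evaporate. After two weeks, multiply the concentration in the dodecane by the volume remaining, add any limonene taken out in samples, and divide by the mass you spiked. That fraction is your recovery.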